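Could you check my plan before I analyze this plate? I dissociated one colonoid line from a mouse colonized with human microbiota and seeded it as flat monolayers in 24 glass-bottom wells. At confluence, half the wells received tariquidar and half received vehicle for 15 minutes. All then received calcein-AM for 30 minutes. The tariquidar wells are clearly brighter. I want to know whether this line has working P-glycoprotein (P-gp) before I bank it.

You can read the extra brightness as inhibited efflux.

That reading becomes unsafe when groups differ in the esterases that make calcein fluorescent. Colonization can induce those enzymes along with P-gp, which matters when comparing colonized and germ-free animals. Closed colonoids add the difficulty that exported dye stays in the lumen. Your wells, however, share one line and differ only by a brief inhibitor exposure, so hydrolysis should be comparable. As monolayers, they also pump directly into the medium.

Go ahead with the standard analysis.

1. Use images taken at identical settings, and confirm that the cells look healthy and the signal is not saturated.
2. Subtract background and calculate mean fluorescence over the cell-covered area in each well.
3. Divide the tariquidar mean by the vehicle mean, and report that ratio with the variation among wells.
4. Repeat on another passage, since these wells are technical replicates.

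A ratio reproducibly above one shows tariquidar-sensitive efflux and supports banking the line as having functional P-gp.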